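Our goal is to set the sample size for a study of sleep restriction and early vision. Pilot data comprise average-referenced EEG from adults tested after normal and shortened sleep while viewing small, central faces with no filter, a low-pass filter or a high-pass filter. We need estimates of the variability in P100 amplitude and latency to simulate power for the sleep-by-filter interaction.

Each pilot waveform is a sum of concurrent visual responses. With high-pass faces, a negativity probably related to fine detail can invert the deflection at O1, O2 and Oz. Routine peak picking there may return window edges or rebounds, corrupting the variances behind our sample size.

We will therefore estimate everything at PO7 and PO8. Because the inversion is not universally found, we will first inspect all five sites and maps near 100 ms for each sleep and filter combination, requiring positive peaks in every combination at retained sites. Collapsing conditions could disguise an inversion.

The literature agrees on neither the relative timing nor the relative size of the high-pass P100, so we will assume neither. Our shared window will begin as 60 to 140 ms and expand beyond that until all peaks sit well inside.

We will measure each participant's highest local maximum per condition and electrode, verify that it precedes the N170, and investigate missing peaks. The resulting covariances will feed simulations with sleep, filter and hemisphere as repeated factors. We will recruit enough adults for 90% power to detect the smallest interaction of interest.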